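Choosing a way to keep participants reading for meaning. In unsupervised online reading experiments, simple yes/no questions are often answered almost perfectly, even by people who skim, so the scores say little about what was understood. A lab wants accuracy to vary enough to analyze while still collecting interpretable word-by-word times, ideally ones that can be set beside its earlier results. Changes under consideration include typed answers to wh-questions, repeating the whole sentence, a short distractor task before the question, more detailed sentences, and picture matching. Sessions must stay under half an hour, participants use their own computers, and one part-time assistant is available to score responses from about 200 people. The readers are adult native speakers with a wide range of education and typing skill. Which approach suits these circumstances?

Use wh-questions with typed answers of one or two words, keeping the sentences and reading display as they were. This removes the 50% guessing floor, demands little typing, and allows mostly automatic scoring.

1. Ask one question after every sentence, once it has disappeared. Vary which part you probe, including in fillers, so that readers can't predict what to remember or answer from plausibility alone.

2. Start with about 60 sentences and four practice trials. At 15 to 20 seconds per trial, that leaves room for consent and slower typists. Leave answers untimed and say that spelling doesn't matter.

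3. Prepare acceptable answers in advance, ignoring case, articles and obvious typos. Have the assistant judge only unique unmatched answers, blind to condition. Even if a fifth of the 12,000 responses need review, that is about seven hours at ten seconds each.

4. Pilot with about 20 people across your education range, aiming for roughly 70 to 85% correct. Code role confusions separately from blanks and other errors, since they say more about misinterpretation.

5. Include some earlier items and, if comparison is important, randomly assign about a quarter of participants to the old yes/no format. Harder questions tend to slow reading and can change effect sizes, and this group lets you estimate the shift. Keep incorrect trials in the data, since dropping them would now remove many more.

If accuracy stays near ceiling, add a brief distractor before the question, accepting that scores will then depend more on memory. More detailed sentences also increase difficulty, but they weaken the comparison with your earlier times. In a moving-window display, lengthening a sentence can make even the unchanged words substantially faster to read, possibly because readers see more words coming and spend less time on each. If you lengthen them, match total length across conditions and collect a new baseline at that length.

Whole-sentence repetition is better when verbatim memory is itself of interest, but it encourages rehearsal, penalizes slow typists and takes much longer to score. Picture matching suits readers who can't comfortably type, provided the events are easy to draw, though it brings guessing back.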